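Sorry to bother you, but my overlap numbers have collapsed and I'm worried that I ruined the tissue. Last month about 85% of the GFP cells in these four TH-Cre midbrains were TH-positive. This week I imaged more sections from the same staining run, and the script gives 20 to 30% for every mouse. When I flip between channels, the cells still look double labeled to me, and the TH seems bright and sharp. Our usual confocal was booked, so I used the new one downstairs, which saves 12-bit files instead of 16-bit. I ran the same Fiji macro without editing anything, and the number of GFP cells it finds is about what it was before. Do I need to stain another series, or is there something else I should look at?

Your tissue is almost certainly fine, and I wouldn't stain another series. Most likely, the macro uses a fixed TH cutoff chosen for 16-bit images. Those run up to 65,535, whereas 12-bit values stop at 4,095, so well-stained cells can now fall below it. Fiji scales the display, which is why they still look bright, and GFP detection may have survived because it uses an automatic threshold.

Measure TH intensity in a few clearly double-labeled cells from an old and a new image, then check these in order:

- Look for a fixed number in setThreshold or the line that calls a cell positive. If your new values fall below it, that's the cause. Dividing it by 16 is a quick test, but set the final cutoff from TH-negative cells, since the detectors differ too.
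- Look for an 8-bit conversion, which depends on the display range. If there is one, measure the raw values instead.
- Confirm the channel order, because the macro could now be measuring DAPI or another channel as TH.

Validate the fix against a blind hand count of 50 to 100 cells, then apply the same rule to all four mice. If it still disagrees, reimage one of last month's sections downstairs to compare the microscopes directly. Keep the slides cold and dark meanwhile.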